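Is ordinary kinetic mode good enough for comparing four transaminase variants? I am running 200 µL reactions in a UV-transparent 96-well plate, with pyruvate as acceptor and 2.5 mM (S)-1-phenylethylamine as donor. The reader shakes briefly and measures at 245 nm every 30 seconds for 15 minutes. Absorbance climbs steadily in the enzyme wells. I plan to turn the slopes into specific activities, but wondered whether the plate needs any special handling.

Your plan is fine, and the plate can stay upright in the reader.

Special handling matters when the donor is 2-(4-nitrophenyl)ethan-1-amine. Its deaminated form reacts with leftover donor to make a red precipitate, and the resulting opaque suspension is only semi-quantitative. Those plates are sealed with clear adhesive film and shaken upside down to collect a transparent layer, then read upright through the same film each time.

Your donor is 1-phenylethylamine, which gives acetophenone. That stays dissolved at these concentrations, so there is no solid to collect. Proceed as usual:

1. Run replicate wells for each variant, with the same buffer, cofactor concentration and temperature. Include controls without enzyme and without pyruvate.
2. Prepare acetophenone standards in the same mixture without enzyme, also at 200 µL so the path length matches. Plot absorbance at 245 nm against concentration in mM and fit the linear range.
3. Start the reactions with enzyme, mix, and read promptly. Protein and cofactor also absorb here, so check that total absorbance remains within your reader's linear range.
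4. Fit the early, straight part of each trace and subtract the slope of the enzyme-free control. The pyruvate-free wells should show little sustained change.
5. Divide the corrected slope, in absorbance per minute, by the calibration slope to get mM per minute.
6. Multiply by 0.2 mL to get µmol per minute, then divide by the milligrams of enzyme in the well to get U/mg.

Repeat with half as much enzyme and check that the rate halves. If a trace bends almost immediately, dilute that variant further. Acetophenone is somewhat volatile, so make the standards fresh and read them promptly. Report the mean and spread for each variant together with the assay conditions.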